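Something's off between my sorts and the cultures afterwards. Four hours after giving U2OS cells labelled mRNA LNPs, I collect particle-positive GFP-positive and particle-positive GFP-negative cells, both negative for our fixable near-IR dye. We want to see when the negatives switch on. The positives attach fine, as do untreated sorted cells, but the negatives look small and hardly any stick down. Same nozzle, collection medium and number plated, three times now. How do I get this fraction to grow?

You probably can't, because that fraction is most likely already damaged or dying when you sort it. Within hours, LNPs can leave some cells with low forward scatter and plenty of particle signal but almost no expression, so a GFP-negative gate enriches for them. Fixable dyes can miss such cells, though whether your near-IR dye does needs checking. Your other sorted cells attach, which points to LNP toxicity, perhaps with sorting finishing off stressed cells.

To check, backgate the negatives onto scatter, then stain an unsorted, unfixed four-hour sample, including floaters, with propidium iodide (PI, 5 µg/mL) and annexin V in calcium-containing buffer, using spare channels. Give it 15 to 30 minutes at room temperature in the dark, dilute in the same buffer and run without washing. Low forward scatter with PI and annexin staining means damage, whatever the near-IR dye says. Look at some sorted negatives with Hoechst too, since particle-coated fragments can pass as small cells but usually lack a whole nucleus.

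Next time, try a half, a quarter and an eighth of the dose, or wash the particles off after one to two hours. Sort only normal-sized cells negative for both PI and annexin, with the same scatter gate for both fractions, and record the damaged fraction separately. If few negatives remain, there may be few true late starters. If healthy ones still attach poorly, use a 100 µm or larger nozzle, collect into medium with 20% serum and plate densely on fibronectin.

For your actual question, I'd skip sorting and image the treated wells every 20 to 30 minutes for 24 hours, with a red annexin or caspase reporter distinct from your particle label. You'll see when each cell switches on, and whether the negatives die first.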